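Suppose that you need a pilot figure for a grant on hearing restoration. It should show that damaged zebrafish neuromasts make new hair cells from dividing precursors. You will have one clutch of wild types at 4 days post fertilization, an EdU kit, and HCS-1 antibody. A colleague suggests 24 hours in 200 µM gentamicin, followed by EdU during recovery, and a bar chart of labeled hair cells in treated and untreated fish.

Include a group that gets EdU together with the gentamicin, and make that your schedule if the clutch can support only one.

**Question 1. Why not simply label during recovery?**

Experience at the bench indicates that EdU supplied only after this day-long treatment misses some or all of the increase over controls. Hair cells still come back within 48 hours of washout. You could therefore end up with two similar bars from fish that regenerated well, whereas labeling during the exposure does pick up an increase.

**Question 2. How do you produce the figure?**

Allow about ten larvae per group for each fixation. Keep the treated group in embryo medium containing 200 µM gentamicin and 500 µM EdU for 24 hours at 28.5°C, and give siblings EdU alone. Wash three times and fix some from each group. Fix the remainder after 48 hours in plain medium.

Run the click reaction, then stain with HCS-1 (1:100) and DAPI (2 µg/ml, 10 minutes). Score EdU-positive hair cells in P1 to P3 across 12 optical slices spaced 1 µm apart, and count all hair cells in P1 to P9. Convert both to averages per neuromast for each larva. Plot the labeled cells in one panel. In another, plot recovered totals minus the group's washout mean.

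**Question 3. How should you use any remaining larvae?**

Test the colleague's window alongside yours, since the earlier one is known to work without being known to work best. Give treated and untreated fish 24 hours of EdU from washout, followed by their own 48-hour chase. Propose the window that yields extra labeled hair cells, or continuous labeling if both do. If neither does, confirm that cells died, that they regrew, and that EdU detection worked. With no larvae to spare, use the simultaneous schedule and caption the panel "Hair cells derived from precursors labeled during gentamicin exposure."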